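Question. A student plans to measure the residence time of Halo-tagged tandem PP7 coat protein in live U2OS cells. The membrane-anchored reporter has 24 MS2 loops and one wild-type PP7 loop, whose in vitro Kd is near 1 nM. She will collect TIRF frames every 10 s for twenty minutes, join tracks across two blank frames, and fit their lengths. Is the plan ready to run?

Model answer. The plan assumes that little happens between observations. Any state that appears and clears within an unwatched period will be underrepresented. Bacteria making the brown pigment pyomelanin illustrate this: the precursor peaks as colour first appears and then nearly vanishes, probably through oxidation, so a late sample can suggest the wrong pathway.

Here the fleeting state is a bound protein. Most visits will escape the camera, and joining tracks adds a second error by splicing different molecules together. She would report a falsely long residence time that seemed to agree with the affinity.

The plan is therefore not ready. For unknown reasons, this protein stays on one loop for only about 3.6 s in these cells, and the loop is repeatedly reoccupied. She should label with about 1 nM Halo ligand, take 100 ms exposures roughly every 0.3 s, and keep bridging minimal. Her fit should allow for undetectably short visits and truncated tracks. She can read signal loss as dissociation provided that the RNA stays visible, laser power barely affects dwell, and a tenfold weaker loop shortens it.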